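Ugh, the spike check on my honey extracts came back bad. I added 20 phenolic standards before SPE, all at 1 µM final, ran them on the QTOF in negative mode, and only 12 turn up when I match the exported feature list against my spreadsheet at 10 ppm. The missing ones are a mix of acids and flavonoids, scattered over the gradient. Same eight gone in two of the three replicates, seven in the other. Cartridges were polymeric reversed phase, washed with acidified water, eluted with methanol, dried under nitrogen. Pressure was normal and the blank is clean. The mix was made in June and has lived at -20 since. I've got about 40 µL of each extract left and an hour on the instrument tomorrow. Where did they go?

My bet is that they're in the raw data and were lost in peak picking or matching, since SPE losses usually track chemistry. Tonight, extract all eight [M-H]- chromatograms at ±30 ppm.

- If the peaks are there, check the spreadsheet for neutral, salt or hydrate masses. Recalibrate if errors approach 10 ppm, and lower the intensity threshold if peaks are small, which would explain the one that comes and goes.
- If they're absent, use tomorrow's hour on the mix in solvent at 1 µM, then 15 µL of extract respiked with another 1 µM.

Absence from the solvent standard means degradation or poor sensitivity, so try fresh, stronger standards. Absence only from the respiked extract means suppression, so dilute fivefold. Presence in both points to preparation losses, so load at pH 2, elute with more methanol and avoid complete drying.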